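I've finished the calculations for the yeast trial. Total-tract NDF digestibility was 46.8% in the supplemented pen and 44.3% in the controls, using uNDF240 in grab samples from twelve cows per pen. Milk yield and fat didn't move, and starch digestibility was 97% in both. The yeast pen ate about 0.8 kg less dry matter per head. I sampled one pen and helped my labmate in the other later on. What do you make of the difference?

I wouldn't credit the yeast yet. The 2.5 points could come from three other things:

1. Sampling time is my first suspect if the pens were sampled hours apart, because fecal uNDF240 relative to NDF varies through the day. On a dry TMR fed once each morning, calculated digestibility tends to run low for four hours after feeding and high at 10 to 12 hours, so sampling the yeast pen later could explain your gap. Other feeding systems may differ. Check your collection times against feeding.
2. The pens may simply differ. With one pen per treatment, the cows are subsamples, so you can't validly test the yeast effect.
3. Lower intake slows passage, though 0.8 kg probably explains only a little.

Unchanged milk and starch digestibility don't settle it. If the trial is still running, sample both pens together every nine hours for three days, composite by cow, and analyze each pen's TMR and refusals. If the gap persists, run a crossover with 21-day periods, ideally with more pens. Otherwise, report it descriptively.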